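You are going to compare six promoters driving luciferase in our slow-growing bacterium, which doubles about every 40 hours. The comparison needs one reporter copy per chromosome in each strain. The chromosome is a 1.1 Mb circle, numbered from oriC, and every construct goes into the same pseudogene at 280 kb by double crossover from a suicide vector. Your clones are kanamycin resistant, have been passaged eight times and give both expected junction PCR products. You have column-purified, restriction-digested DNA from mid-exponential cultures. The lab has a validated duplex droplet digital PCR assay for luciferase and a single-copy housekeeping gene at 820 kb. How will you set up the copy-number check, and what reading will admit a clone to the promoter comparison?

The assay will give me luciferase molecules per housekeeping molecule, so I first need to know what a true single insertion should read. Mid-exponential cells are replicating their DNA, which makes loci near the origin more abundant than those near the terminus. A 40-hour doubling time doesn't remove that concern, because the forks may be slow too.

The coordinates, however, are on a circle. The insertion is 280 kb from oriC in one direction, and the reference at 820 kb is 280 kb from it in the other. With ordinary bidirectional replication they should be copied at about the same time, so I expect a ratio of one. I see no reason to grow stationary cultures or build another reference assay.

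Kanamycin maintains the construct, but it can also favour cells that have amplified the cassette. Both junction PCRs could still be positive with a tandem array between them, so the count is worth doing. Leftover suicide vector could add luciferase signal as well, but eight passages should have diluted a non-replicating plasmid to insignificance.

Column purification shears DNA and loses some of it, but shouldn't favour either of two short chromosomal targets. Digestion matters more. Besides helping the DNA partition evenly, it determines whether tandem copies enter separate droplets or travel together and count as one. A cut inside either amplicon would also destroy that target. The six promoters have different sequences, but they lie outside the luciferase amplicon, and transcription from them won't add signal to an assay without reverse transcription.

I will run the existing duplex on the DNA we have, in duplicate wells diluted well below saturation, after confirming from the maps that the enzyme cuts between any repeated cassettes and spares both amplicons. A clone enters the comparison if its luciferase-to-reference ratio has a 95 percent confidence interval entirely between 0.8 and 1.2, with no correction for position. Anything else stays out. I am confident this will separate single-copy clones from those carrying two or more.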